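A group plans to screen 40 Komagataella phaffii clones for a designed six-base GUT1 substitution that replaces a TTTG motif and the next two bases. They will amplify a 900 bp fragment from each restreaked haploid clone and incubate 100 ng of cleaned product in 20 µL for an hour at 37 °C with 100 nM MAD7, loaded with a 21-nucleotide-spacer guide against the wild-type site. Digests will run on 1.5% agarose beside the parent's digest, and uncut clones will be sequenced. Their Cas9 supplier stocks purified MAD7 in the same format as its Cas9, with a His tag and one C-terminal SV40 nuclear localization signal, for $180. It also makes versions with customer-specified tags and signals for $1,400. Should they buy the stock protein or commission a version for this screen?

A custom protein would be worth buying only if the tag or localization signal limited some step of this screen. An SV40 signal might matter for nuclear import in K. phaffii, but the clones are already edited when their DNA is extracted, and MAD7 meets only a PCR product in a tube. A His tag and a short terminal signal are ordinarily compatible with cleavage.

Restreaked haploid clones should each give one allele, so mixed templates and heteroduplexes are unlikely, and cleanup removes the polymerase and PCR buffer. At a typical 650 g/mol per base pair, 100 ng of a 900 bp product in 20 µL is about 8.5 nM. The enzyme is thus in roughly twelvefold excess, leaving room for a partly inactive preparation.

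On wild-type DNA, TTTG is a good PAM for MAD7, and a 21-nucleotide spacer is suitable. The edit replaces that PAM and the first two seed positions, so even a weak residual PAM should support little cutting. Once activated, MAD7 can also degrade bystander DNA, but this activity strongly favours single strands and would arise in the wild-type reactions, without threatening edited products in separate tubes.

On the gel, cleavage products should separate readily from 900 bp unless the site lies very near an end. Inactive enzyme or degraded guide would make every clone look edited, but the parent's digest would expose that, as it would poor separation. An unintended indel could also resist cutting, and the planned sequencing distinguishes it from the designed substitution. Different tags or signals would improve none of these steps.

The group should buy the $180 stock protein and run the screen as planned. Confidence in that choice is high.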